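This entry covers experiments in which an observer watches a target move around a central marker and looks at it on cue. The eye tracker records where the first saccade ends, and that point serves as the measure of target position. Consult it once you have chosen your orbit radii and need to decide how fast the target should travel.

1. Choose a minimum gain (saccade amplitude divided by radius), because saccades undershoot substantially well below attention's limit of about 2 rev/s.
2. Cap linear speed, which the shortfall appears to follow. Allow about 9, 20 or 31°/s for gains of 0.90, 0.85 or 0.80.
3. Divide that cap by 2π times the radius, since larger orbits need lower rates. At 8°, 20°/s permits 0.4 rev/s.
4. Pilot around each radius's ceiling, because the constants and scaling are provisional. Retain short saccades, as discarding them conceals the undershoot.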